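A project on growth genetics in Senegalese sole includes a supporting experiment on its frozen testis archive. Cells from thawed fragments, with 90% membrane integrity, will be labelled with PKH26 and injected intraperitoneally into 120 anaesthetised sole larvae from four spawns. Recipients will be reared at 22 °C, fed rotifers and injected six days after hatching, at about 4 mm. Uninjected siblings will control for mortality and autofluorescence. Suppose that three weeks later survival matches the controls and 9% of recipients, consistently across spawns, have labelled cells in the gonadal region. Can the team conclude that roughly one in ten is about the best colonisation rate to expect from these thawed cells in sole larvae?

Your 9% would describe one combination of cells and recipients, so calling it a ceiling depends on whether something other than the cells could be holding it down.

Gross freezing damage is an unlikely explanation with 90% membrane integrity, although intact membranes don't guarantee functional spermatogonia. Survival matching the controls argues against injection selectively killing colonised larvae, and the uninjected siblings cover autofluorescence. PKH26 can persist in somatic cells or phagocytes, but that would inflate your rate. Sampling matters somewhat, since about 11 positives among at most 120 fish is compatible with roughly 5 to 16%.

The larger issue is that every recipient was injected at the same age. Transplanted germ cells reach the gonad by following the signals that guide the host's own primordial germ cells, and that opportunity narrows as somatic cells enclose the developing gonad. In fish, colonisation can change severalfold with recipient stage. Very young larvae can also be poor hosts because their tiny body cavity is hard to inject and retains few cells. Sole develop quickly at 22 °C, so a few days either way could matter, and nothing in your design locates day six within the receptive window. I can't say from these facts whether earlier or later would be better.

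Agreement among four spawns doesn't resolve this, because they all shared the same age, temperature and injection procedure. A poorly timed injection would give a consistently low rate too. Nor can the uninjected controls help, since they say nothing about how receptive the larvae were.

So no, you would run a real risk of underestimating the archive by treating one in ten as its best. Report about 9% with labelled cells in the gonadal region after injection at six days. Before claiming a limit, inject the same thawed preparation and dose into siblings at several ages on either side of day six.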